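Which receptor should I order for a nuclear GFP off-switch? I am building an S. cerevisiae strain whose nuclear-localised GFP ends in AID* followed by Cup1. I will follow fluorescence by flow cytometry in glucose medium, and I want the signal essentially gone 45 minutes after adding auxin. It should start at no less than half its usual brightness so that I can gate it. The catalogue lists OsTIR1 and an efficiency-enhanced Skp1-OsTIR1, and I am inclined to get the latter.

Plain OsTIR1 is the one that fits your requirements. Despite its intended purpose, the Skp1 fusion slows depletion of C-terminally tagged GFP in this yeast. Expect nuclear signal to clear in about 20 minutes with plain TIR1 and about two hours with the fusion, which would miss your deadline badly.

The price is that plain TIR1 lowers the reporter by about 30% before you add anything, whereas the fusion preserves it. You can afford that loss. Nobody knows why the fusion is both slower and less leaky.

Leak and speed vary with the construct, so confirm them as follows.

1. Put the identical reporter into three strains, one with no receptor, one with plain TIR1 and one with Skp1-TIR1. The medium-strength ACS2 promoter works for expressing the receptors.
2. Keep a fourth strain that makes the same nuclear GFP without the degron tag.
3. Grow all four on glucose to early log phase, and compare their fluorescence and growth before adding auxin.
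4. Compare the untagged strain with the tagged, receptor-free one to see the effect of the tag itself. If the tagged strain is already abnormal, try another tag or terminus first.
5. Calculate each receptor's leak as 1 − (signal with receptor ÷ tagged signal without receptor), using background-subtracted values. An untreated sample of the receptor strain cannot reveal this alone, because it has already suffered the loss.
6. Add 1 mM NAA to every strain, including the controls. Sample closely at first, since nuclear GFP goes quickly, include your 45-minute point, and continue long enough to see the fusion strain clear.

The fusion would be the choice for an experiment that could not tolerate the leak and could wait longer. For yours, use plain TIR1 once this check confirms that it starts above half brightness and clears in time.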